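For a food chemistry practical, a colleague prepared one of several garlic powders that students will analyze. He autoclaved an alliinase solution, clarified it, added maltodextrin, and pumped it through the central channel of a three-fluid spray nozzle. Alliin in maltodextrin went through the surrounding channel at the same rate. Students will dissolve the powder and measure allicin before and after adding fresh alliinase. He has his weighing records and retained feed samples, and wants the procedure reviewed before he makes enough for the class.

The alliinase was autoclaved before it reached the nozzle. That treatment denatures it, so this powder is an inactive-enzyme control, and his channel assignment can stand.

With active alliinase, the same plumbing would deserve changing. Alliin is small and probably diffuses toward the droplet's center, which dries last. Working enzyme there would turn some of it into unstable allicin during drying, lowering the later yield by roughly a fifth or more. An active powder therefore calls for alliin inside and enzyme outside. Denatured protein cannot consume alliin wherever the two meet, so he can proceed with ordinary preparation and checks.

1. Mix a little retained enzyme feed with alliin and assay for allicin. This is the routine confirmation for any heat-inactivated control.
2. Prepare both feeds with 3% maltodextrin, using alliin at 1–4% of carrier mass. Match the loadings of the other class powders so that students can compare them fairly.
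3. Leave the lines connected as they are. Run each at 2.5 mL/min, with the inlet at 120 °C and the outlet at or below 50 °C.
4. Dissolve a weighed sample and split the solution in two. Add fresh alliinase to one half and an equal volume of buffer to the other.
5. Wait an hour and measure allicin in both. The buffer half should contain essentially none, while the supplemented half shows how much alliin was available.
6. Multiply the alliin mass in each half by 0.46 to obtain the greatest possible allicin mass, since two alliin molecules make one of allicin. If the supplemented half is well below that, check the weighing, the assay calibration, and the fresh enzyme's activity.
7. Pack the powder in dry, sealed vials so that it does not cake before the practical.

Once those checks pass, he can make the full batch with the nozzle set up as before.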